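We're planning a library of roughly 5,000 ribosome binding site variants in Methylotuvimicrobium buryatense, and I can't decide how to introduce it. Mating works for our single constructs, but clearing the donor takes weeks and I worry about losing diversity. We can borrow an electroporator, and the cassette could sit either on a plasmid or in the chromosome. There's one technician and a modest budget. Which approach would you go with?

I would keep mating, put the library on a plasmid and switch to a diaminopimelic acid (DAP) auxotrophic donor such as WM3064 or MFDpir. These cannot grow without DAP, so clearing the donor should take a plating or two. Check that the donor's resistance markers suit your vector.

Build the library in an efficient cloning strain, then electroporate the pooled plasmid into the donor, aiming for at least 50,000 colonies at each step, including the mating. Use your existing mating conditions with 0.3 mM DAP in both the donor culture and mating agar. Wash the cells afterwards and select on mineral medium with antibiotic and no DAP.

Run one pilot with dilution plating to see how many matings you need, and keep mating and recovery short so that siblings don't inflate the count. Scrape and pool the colonies, freeze aliquots immediately using your proven method, and check for surviving donor on LB with DAP. Amplicon sequencing of the donor and final pools will show what diversity you lost. If possible, keep expression off during construction so strong variants aren't selected against.

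Chromosomal insertion is better if you need single-copy measurements or stability without antibiotic. M. buryatense can integrate electroporated PCR products carrying a marker and roughly 1 kb homology arms, but pilot the yield before committing. I would skip plasmid electroporation, since plasmid straight from ordinary Dam⁺ Dcm⁺ E. coli can give no colonies in this species, probably because of restriction. Plasmid reisolated from M. buryatense can work, but you would have to mate the library in first anyway.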